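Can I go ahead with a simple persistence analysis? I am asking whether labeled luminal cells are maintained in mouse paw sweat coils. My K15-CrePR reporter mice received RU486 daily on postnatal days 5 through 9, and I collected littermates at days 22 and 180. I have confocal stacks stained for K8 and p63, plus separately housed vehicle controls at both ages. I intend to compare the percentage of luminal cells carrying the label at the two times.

Divide labeled K8-positive coil cells by all K8-positive coil cells in each mouse, and compare the two ages as you planned. Treat the mouse as the replicate, sample matching footpads, and keep duct and epidermal counts separate.

This driver causes trouble when RU486 is given to adults, because K15 is then active in myoepithelial cells too, and the traced population starts out mixed. Your mice were dosed on days 5 through 9, the window associated with selective luminal labeling. Later broadening of promoter activity should not label new cells without RU486, apart from leak, which your vehicle animals measure. You have no reason to redesign the experiment.

Experience with that window differs between labs, so confirm while counting that labeled p63-positive cells make up almost none of the labeled coil cells at day 22. Then read the comparison in the usual way. A steady percentage well above background supports maintenance of the labeled lineage, while a decline suggests its loss or dilution by unlabeled cells.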